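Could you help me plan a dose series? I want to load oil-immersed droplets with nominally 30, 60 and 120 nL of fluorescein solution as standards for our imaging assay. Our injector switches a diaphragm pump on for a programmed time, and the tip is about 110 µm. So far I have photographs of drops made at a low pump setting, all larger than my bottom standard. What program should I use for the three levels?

Your series depends on making the bottom dose reliably, and your best chance is to turn the pump all the way up. Liquid stays in the tip until the starting motor builds enough pressure to overcome the meniscus. At low settings this probably happens slowly and unevenly, so only longer pulses work and the minimum is roughly doubled.

1. Use the bare needle at maximum pressure and 10 ms. Photograph five drops beside a scale and calculate V = πd³/6 from each diameter.
2. Work downward in 1–2 ms decrements until you get blanks or sharply wider scatter, then work upward to find where stability ends.
3. Fit volume against time within that window, with an intercept, and read off the duration for 30 nL. If that falls below your stable minimum, dilute the fluorescein and use a larger shot.
4. Build the standards from one, two and four shots, letting the line depressurize between them. Long pulses at full pressure may be unstable.
5. Measure fresh standards and use their actual volumes, since performance varies between rigs and single shots may scatter by around 15%.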